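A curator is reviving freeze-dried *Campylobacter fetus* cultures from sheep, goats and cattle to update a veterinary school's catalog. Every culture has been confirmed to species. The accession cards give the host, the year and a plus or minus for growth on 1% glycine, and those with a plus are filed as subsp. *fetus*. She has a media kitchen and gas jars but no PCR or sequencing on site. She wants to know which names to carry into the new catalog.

Consider how a plus gets onto a card. Each strain has a highest glycine concentration, T, at which it grows under fixed conditions. A plate at concentration c is positive when T ≥ c, so a plus means only that T ≥ 1.0%.

For subsp. *venerealis*, T can reach 1.1%. Both subspecies can therefore earn a plus, and errors will mainly put *venerealis* under the name *fetus*. A plate that separates them must have c > 1.1%. The procedure follows from this.

1. To locate T, use concentrations on both sides of the boundary. One sensible but unvalidated set is 0, 1.0, 1.1, 1.2, 1.3 and 1.5% (w/v).
2. Because neighboring plates can differ by only 1 g/L, calculate carefully: grams of glycine = percentage × 10 × final liters, including blood.
3. Because inoculum and incubation affect visible growth, fix both. Inoculate duplicates from a McFarland 1 suspension and incubate microaerobically at 36–37°C for about three days.
4. Because the boundary rests on limited evidence, include genetically typed *fetus*, classical *venerealis* and biovar intermedius. All must grow at zero, and only *fetus* should grow beyond 1.1%.
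5. Estimate T as the highest concentration giving clear growth.
6. Test H2S production in cysteine medium and selenite reduction. Intermedius shares both reactions with *fetus*, so they cannot replace the series.

With both reactions positive, T > 1.1% indicates *fetus*, while T ≤ 1.1% indicates intermedius. With both negative, T ≤ 1.1% indicates classical *venerealis*. Repeat or refer other patterns and borderline readings. Growth at 42.5°C is too inconsistent to break a tie.

The curator should enter these names as presumptive and send suspected *venerealis* away for genetic confirmation. Any culture supported only by its old plus belongs under "subspecies undetermined; *venerealis* not excluded."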